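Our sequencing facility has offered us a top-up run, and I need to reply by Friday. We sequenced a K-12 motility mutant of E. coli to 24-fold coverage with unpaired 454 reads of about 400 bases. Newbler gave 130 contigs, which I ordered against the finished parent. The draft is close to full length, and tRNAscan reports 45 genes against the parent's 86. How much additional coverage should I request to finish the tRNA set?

Decline the top-up, because 45 is normal. This pipeline recovers about half of K-12's tRNA genes, roughly 46, and more reads of the same length cannot bridge the repeats responsible. Tandem arrays that break contigs usually disappear entirely instead of leaving one copy of each gene. Most tRNAs in rRNA operons are lost as well.

Align your draft to the parent and check that the missing genes lie at those breaks. Investigate any isolated tRNA missing from unique sequence. If you need the complete set, buy reads long enough to span the repeats.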